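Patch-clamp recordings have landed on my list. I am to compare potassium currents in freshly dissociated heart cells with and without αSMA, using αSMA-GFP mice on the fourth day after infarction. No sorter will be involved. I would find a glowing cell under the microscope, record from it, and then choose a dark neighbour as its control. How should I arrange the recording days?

At day 4, about four fifths of the αSMA-positive cells in these hearts show no GFP, although most glowing cells do contain αSMA. Choosing by eye relies on the same reporter as sorting, so my dark neighbour is not a dependable negative control.

By day 10, fluorescence and protein match closely in both directions. Waiting costs me the early currents, but lets me identify live αSMA-positive cells. I will book the rig for day 10 and stain a sister coverslip for αSMA before describing the dark cells as negative.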